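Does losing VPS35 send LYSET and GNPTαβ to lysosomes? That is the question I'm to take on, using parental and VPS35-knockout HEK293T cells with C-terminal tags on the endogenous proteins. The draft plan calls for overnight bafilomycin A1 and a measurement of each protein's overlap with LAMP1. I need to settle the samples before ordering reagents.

I couldn't take Golgi staining as a no. Long bafilomycin treatment can give that pattern with poorly retained GNPTαβ, at least by eye in one LYSET-knockout line.

I'll therefore blot untreated lysates and isolated lysosomes for both proteins and their tagged fragments. Sister cultures get E64d, leupeptin and pepstatin A for 24 hours before isolation and staining, because untreated lysosomes may digest the evidence. For each protein, I'll conclude delivery if knockout lysosomes hold more of it or its fragments than parental lysosomes in either arm. If they don't, the question stays open.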